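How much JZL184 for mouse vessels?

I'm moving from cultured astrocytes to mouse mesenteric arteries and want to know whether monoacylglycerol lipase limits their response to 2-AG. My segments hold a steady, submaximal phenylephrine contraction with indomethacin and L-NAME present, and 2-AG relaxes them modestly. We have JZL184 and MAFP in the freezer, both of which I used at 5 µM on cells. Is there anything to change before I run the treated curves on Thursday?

Yes, come down to 300 nM JZL184 or 30 nM MAFP, and allow 40 minutes before adding 2-AG. These are covalent inhibitors, so time does much of the work. That treatment is enough to enhance 2-AG responses in rat mesenteric arteries, where higher concentrations can cause relaxation on their own. At 5 µM you could mistake fading tone for potentiation, or have hardly any contraction left to work with. Topping up the phenylephrine would only hide the problem.

The rat cutoff rests on thin evidence, and mice may differ, so find your own first. Give contracted segments just inhibitor or vehicle and watch for as long as a whole curve takes. Go lower if the inhibitor trace sags relative to vehicle.

Then add 2-AG cumulatively from 1 nM to 10 µM, expressing each fall in tension as a percentage of the contraction above baseline. Compare pEC50 values if you reach plateaus and areas if you don't. You want both inhibitors to enhance 2-AG while leaving anandamide responses unchanged. If nothing shifts, incubate longer or verify enzyme inhibition before adding more drug.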